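An average gives a watered-down account of any change concentrated in one of its ingredients. Consider volunteers who have practised a sequence of button presses. A new sequence disrupts them, but they start adapting within a few repetitions. Their mean response time across the block therefore probably understates the initial setback, which is better assessed by scoring early and late responses apart.

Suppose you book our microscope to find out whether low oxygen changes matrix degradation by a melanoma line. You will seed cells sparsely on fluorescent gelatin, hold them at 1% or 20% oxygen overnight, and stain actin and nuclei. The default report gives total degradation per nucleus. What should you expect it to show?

The reaction-time score blends periods, and our report blends places. Gelatin away from cells may be the sensitive portion, like the early responses, while gelatin under them changes less. We can't predict what oxygen will do, but expect the report to understate whichever compartment changes more. You could mistake a pronounced, selective response for a slight general one.

Ask us for separate counts, because distant degradation can change much more than local degradation, probably through protease carried on secreted vesicles. We will build a filled actin mask and return the percentage of degrading cells, underlying spots per degrading cell, and outside spots divided by cell-free area. Supply a coverslip incubated without cells, and match cell density at imaging, since the outside measure doesn't correct for how many cells are secreting.

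Moving cells can also leave spots behind. Reserve live tracking at both oxygen levels, every 10 minutes for 16 hours, and use the same gelatin, because speed differences on another coating may not carry over.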